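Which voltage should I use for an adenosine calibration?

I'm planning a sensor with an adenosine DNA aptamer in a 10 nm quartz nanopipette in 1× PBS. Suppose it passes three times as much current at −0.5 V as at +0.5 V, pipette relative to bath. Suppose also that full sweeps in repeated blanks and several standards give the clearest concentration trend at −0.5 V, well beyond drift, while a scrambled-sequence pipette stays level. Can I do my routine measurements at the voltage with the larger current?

Yes, use −0.5 V.

Choosing the larger current causes trouble when its size is the only reason for the choice. In quartz tips about 10 nm wide carrying dopamine or serotonin aptamers in PBS, the response appears on the low-current branch, at positive bias. Dopamine lowers that current, and serotonin, despite having the same charge, raises it. Someone watching only negative bias could throw away a good sensor, which is why +0.5 V is the first place to look with an uncharacterized pipette.

In your case, though, the full sweeps have already located the response. It follows concentration, exceeds drift and is missing from the scrambled control. The dopamine and serotonin pattern isn't established for other aptamers, so it gives you no reason to overrule that evidence. Nor do you need to know how your aptamer changes the current before you calibrate it.

Go ahead in the ordinary way:

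1. Record several PBS blanks and average the current at −0.5 V to get I₀. Note how far it wanders between blanks.
2. Measure standards from dilute to concentrated, with the same settling time for each. Include very dilute ones and continue until the response levels off.
3. Calculate (I − I₀)/I₀ for each standard. With both currents negative, a positive result means that the current has grown in magnitude. Use whichever direction the data give.
4. Plot that fraction against log concentration. Your working range lies between the point where the change clears drift and the plateau.
5. Run the scrambled pipette through the same series as your routine control.
6. Measure unknowns in the same buffer and interpolate within the working range, diluting any that reach the plateau.

Write −0.5 V into your protocol and build the calibration there.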